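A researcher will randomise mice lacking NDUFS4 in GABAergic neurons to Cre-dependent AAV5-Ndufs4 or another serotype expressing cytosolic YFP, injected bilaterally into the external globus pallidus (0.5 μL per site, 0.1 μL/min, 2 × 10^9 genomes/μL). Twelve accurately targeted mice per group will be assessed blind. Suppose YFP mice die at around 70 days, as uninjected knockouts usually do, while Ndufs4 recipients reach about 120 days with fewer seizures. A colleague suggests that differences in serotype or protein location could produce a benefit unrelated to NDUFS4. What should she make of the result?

Let's imagine we credit NDUFS4 and turn out to be wrong, even though targeting and controls looked fine. Working backwards, we need something that differed between the injections and could account for 50 extra days.

Could the YFP vector have shortened life, making the other group look good? Those mice die at about 70 days, just like uninjected knockouts, so appreciable harm from the control doesn't explain the gap.

What our controls can't see is a benefit peculiar to the AAV5 capsid or to expressing a protein in mitochondria. Serotypes do differ in spread, tropism and inflammation, and mitochondrial import might provoke a stress response. But we would need a single modest dose, about a billion genomes per site, to suppress seizures and extend life by roughly 70% through those incidental effects. Different tropism mainly changes which cells receive the cargo, and an irrelevant mitochondrial protein cannot replace a missing complex I subunit. Meanwhile, our vector supplies exactly the protein these neurons lack, in the compartment where it works. The colleague's alternative is possible in principle, but very unlikely at this size.

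She should conclude that restoring NDUFS4 in GABAergic neurons targeted by the pallidal injection reduces seizures and substantially prolongs survival. An AAV5 control carrying mitochondrial YFP would be tidier in a future cohort, but this reading doesn't depend on it. We would call the rescue partial, since the mice still die at about 120 days, plausibly because GABAergic neurons elsewhere, and any untransduced ones locally, remain deficient.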